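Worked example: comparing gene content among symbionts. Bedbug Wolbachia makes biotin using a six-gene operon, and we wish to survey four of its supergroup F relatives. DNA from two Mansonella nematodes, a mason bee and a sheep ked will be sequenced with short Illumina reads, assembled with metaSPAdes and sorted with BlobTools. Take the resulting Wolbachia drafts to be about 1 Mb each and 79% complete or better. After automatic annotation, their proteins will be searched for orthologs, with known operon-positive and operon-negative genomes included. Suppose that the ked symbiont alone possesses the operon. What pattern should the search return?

The search reports what was assembled, assigned to Wolbachia and annotated, so it is worth asking whether those steps could hide the operon or supply a false one.

A draft that is 79% complete could miss a real locus. Because the six genes sit together in only about 5 to 6 kb, they could vanish together, especially if flanking repeats or a horizontally acquired sequence caused their contig to be discarded. Taking completeness at face value, the risk is roughly one in five for the poorest draft and lower for better ones. A close match to bedbug Wolbachia should also help BlobTools retain the contig. Recovery is thus the likelier outcome, although incompleteness would limit any claim of absence in a real survey.

Other bacteria in the insect samples could contribute biotin genes, and keds do carry other symbionts. To mimic your operon, however, their contigs would have to survive sorting by taxonomy, coverage and GC content. They would also betray themselves by resembling their own relatives more than bedbug Wolbachia. This is unlikely to create a convincing six-gene positive.

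Finally, ordinary Wolbachia enzymes share folds with some biotin enzymes, as HemA does with BioF. These may give weak similarity hits, but ortholog assignment should separate them, and your operon-negative genomes will show that background.

You should expect orthologs of all six genes, bioA, bioB, bioC, bioD, bioF and bioH, in the ked symbiont and the positive references, probably adjacent on one contig. The two Mansonella symbionts, the mason bee symbiont and the negative references should lack the set. Genes for using or importing biotin, such as birA or bioY, may appear throughout without implying synthesis. Describe the three negatives as not detected in the drafts, and map the unsorted reads to the operon if you want to strengthen that to absence.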